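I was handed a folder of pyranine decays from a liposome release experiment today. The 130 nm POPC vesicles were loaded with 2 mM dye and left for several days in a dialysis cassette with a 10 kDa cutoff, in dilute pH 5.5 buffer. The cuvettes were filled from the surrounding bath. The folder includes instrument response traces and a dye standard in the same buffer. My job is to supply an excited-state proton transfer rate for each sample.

I should fit these as free pyranine in water, starting at about 9 ns⁻¹. The mention of loaded liposomes gave me pause, because dye still trapped in small POPC vesicles can transfer its proton at roughly half that rate. The evidence is limited, but the likely cause is interaction with the concentrated lipid of the inner leaflet. These cuvettes came from the bath, though. Dye can pass through a 10 kDa membrane and the vesicles cannot, so the molecules being measured have no bilayer around them. Having once been inside a vesicle does not change their kinetics.

First, I will confirm that the files used excitation near 400 nm and detection at 440–470 nm, which follows the protonated form. At pH 5.5, nearly all the dye starts in that form.

Second, I will subtract the background and fit the initial decay with the transfer rate floating. I expect a time constant of around 110 ps, so I need to convolve the model with the instrument response. Ordinary excited-state decay contributes only about 0.18 ns⁻¹, which I can subtract from the observed rate.

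Third, I will treat the tail separately. Some released protons recombine with the excited dye, and forcing one exponential through the whole trace would underestimate transfer. I will calculate p(t) ∝ I(t)exp(t/τ), using the measured intensity I and τ ≈ 5.5 ns. The late log-log slope should be near −3/2 for diffusion in three dimensions, although the buffer may scavenge protons and distort it.

Finally, I will fit the standard in the same way and list its rate beside the sample rates, with fit uncertainties. If they all fall near 9 ns⁻¹, I will accept that as the expected result. I will label the values as rates for released dye in bath buffer and send them on.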